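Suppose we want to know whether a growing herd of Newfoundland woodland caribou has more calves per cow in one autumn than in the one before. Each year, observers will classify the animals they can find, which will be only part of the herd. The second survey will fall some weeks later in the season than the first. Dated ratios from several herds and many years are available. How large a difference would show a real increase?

A recorded ratio describes the animals seen, so it can rise without births. During growth in this population, later surveys average roughly 10 more calves per 100 cows for each month. Mothers might join visible groups later than other cows, or late surveys might have fallen in better calf years.

We therefore give the ratio R a term for day of year, d:

R = herd level + c × year + b × d + error.

Subtracting one survey from another of the same herd cancels the herd level and leaves:

observed difference = change between years + b × (d₂ − d₁) + sampling error.

Plain subtraction thus credits the whole date term to the calves. To size that term, fit the first equation to the historical ratios, keeping growth years apart from decline years, and take the 95% limits of b, called L and U. The date term then plausibly lies between L × (d₂ − d₁) and U × (d₂ − d₁).

Subtract each product from the observed difference. We will accept an increase in this herd only if both remainders are positive by more than sampling error.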